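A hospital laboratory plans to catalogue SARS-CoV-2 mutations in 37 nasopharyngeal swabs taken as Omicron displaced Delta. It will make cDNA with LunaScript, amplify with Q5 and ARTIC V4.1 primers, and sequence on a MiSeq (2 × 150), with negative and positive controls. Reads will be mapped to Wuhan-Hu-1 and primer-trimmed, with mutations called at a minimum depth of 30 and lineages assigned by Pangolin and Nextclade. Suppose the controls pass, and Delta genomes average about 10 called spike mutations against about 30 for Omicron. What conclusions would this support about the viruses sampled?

My first thought is that tiled amplification was designed around early SARS-CoV-2 genomes and depends on the primer sites staying largely unchanged. Delta and Omicron have both diverged, especially in spike, so an amplicon could fail and hide its mutations below the depth threshold. Passing controls would not exclude that, since the positive control may not carry the same mismatches.

How much would have to be hidden? For Delta really to have as many spike mutations as Omicron, it would need to lose about 20 calls per genome, or two thirds of the total. That would mean failure across much of the gene, which would be obvious in the coverage. It is also unlikely with these primers, because V4 addressed dropouts in variants including Delta, and V4.1 added primers for Omicron. Some residual loss is plausible, particularly in Omicron's densely mutated receptor-binding domain, but that would shrink the difference. I would simply mark positions below 30 reads as unknown.

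Mapping also relies on similarity to the reference, and both variants are more than 99% identical to Wuhan-Hu-1 overall. Awkward alignment around insertions and deletions might shift the count by a few, nowhere near 20. The averages also fit what is established for these lineages, which is roughly 8 to 10 spike changes for Delta and 30 or more for early Omicron.

I would conclude that the sampled Omicron viruses really carry about three times as many spike mutations as the Delta viruses, relative to Wuhan-Hu-1. This reflects the separate histories of the two lineages and does not imply that Omicron arose from Delta. The counts alone do not measure mutation rate, transmissibility, immune escape or severity, but they support the descriptive comparison as it stands.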